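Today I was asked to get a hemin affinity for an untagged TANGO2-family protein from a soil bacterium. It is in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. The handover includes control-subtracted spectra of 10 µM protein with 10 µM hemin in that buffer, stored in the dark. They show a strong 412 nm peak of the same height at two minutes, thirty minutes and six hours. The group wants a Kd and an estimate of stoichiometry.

The peak is already at full height at two minutes. With this family I would normally worry that ferric hemin could take more than four hours to give a Soret peak, which 5 mM DTT can make earlier and larger. An absent or still-rising peak would send me to six hours of dark incubation with and without reductant. This protein binds promptly in plain buffer and the signal holds, so an ordinary titration will answer the question.

1. I'll dissolve hemin freshly in DMSO and shield the stock from light.
2. I'll set up separate tubes of 10 µM protein in the existing buffer with 0, 2, 4, 6, 8, 10, 12, 15, 20, 25 and 30 µM hemin, keeping DMSO equal throughout.
3. I'll make a hemin-only tube at every concentration and a buffer blank. The zero-hemin tube is my protein-only control.
4. After ten minutes at 20 °C in the dark, I'll scan from 300 to 600 nm, staggering additions so that samples and controls are the same age.
5. I'll correct all spectra for buffer, subtract both controls from each mixture, and take ΔA at 412 nm.
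6. I'll fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P is total protein, H is total hemin, and S = P + H + Kd. The quadratic form accounts for the hemin that binding removes from solution.
7. I'll inspect where the curve flattens. Saturation near 10 µM would suggest one heme per protein, while a gradual bend would leave stoichiometry less certain.
8. I'll treat a nonbinding protein identically and seek confirmation by tryptophan quenching, corrected for heme's absorbance.

I'll report an apparent Kd for ferric hemin, together with the buffer, temperature and incubation time. The titration can go ahead this afternoon.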